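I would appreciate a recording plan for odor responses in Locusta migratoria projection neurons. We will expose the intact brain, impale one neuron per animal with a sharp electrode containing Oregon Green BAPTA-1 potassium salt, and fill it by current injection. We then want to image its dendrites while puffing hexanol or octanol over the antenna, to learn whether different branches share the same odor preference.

Oregon Green BAPTA-1 suits this experiment. Migratory locust neurons do give poor signals with several common calcium dyes when cultured cells are bathed in the AM ester forms, which is why Cal-520 AM is the first choice for that work. Your electrode delivers the active indicator straight into the cell, bypassing AM loading, and this gives usable signals in single projection neurons in the intact brain.

1. Fill the neuron with hyperpolarizing current, and allow the dye to spread until the branches are visible and their baseline is steady.
2. Present the two odors and a solvent blank in shuffled order, with repeats and time for recovery.
3. Keep illumination low, and record membrane voltage alongside the images if the impalement holds.
4. Correct for movement, subtract background and express each branch's response as a fractional change from its own baseline.
5. Compare odor preference among branches within each neuron, treating animals as the replicates.

Go ahead with the injected dye.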